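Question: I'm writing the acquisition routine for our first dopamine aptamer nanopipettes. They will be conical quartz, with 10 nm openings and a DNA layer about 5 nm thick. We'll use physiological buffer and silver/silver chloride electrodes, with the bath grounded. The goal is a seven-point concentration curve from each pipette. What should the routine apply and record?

Best answer: People usually worry that the opening is too wide to feel the aptamers, but your radius already matches the layer thickness.

The open issue is which way to drive a device that favours one direction of flow. If the thing being sensed both sharpens that preference and impedes flow generally, the favoured direction gains and loses at once, while the other loses twice.

Dopamine probably does just this. It contracts the layer, concentrating charge and increasing rectification, and the compact DNA is thought to slow ions as well. A routine that picks the bigger current could return seven nearly identical values from a good pipette.

So sweep from −0.5 to +0.5 V in the blank and every standard, save everything, and calibrate on the low-current branch, normally near +0.5 V. Expect a fractional drop on the order of 10%, with little trend on the negative side. Start well below the solution dissociation constant, and let the positive-bias response tell you where to put your seven points.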